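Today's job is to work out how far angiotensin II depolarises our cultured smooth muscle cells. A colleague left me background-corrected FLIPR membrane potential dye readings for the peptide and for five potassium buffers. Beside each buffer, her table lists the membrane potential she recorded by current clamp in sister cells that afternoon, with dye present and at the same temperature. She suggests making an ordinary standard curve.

Potassium standards work by shifting the membrane potential, which the dye reports as brightness. They mislead when the shift is only predicted: Goldman with assumed permeabilities can understate it, and Nernst overstates it if potassium does not dominate. Is anything predicted here? No, she recorded the potential in every buffer under matching conditions.

An ordinary standard curve is therefore right. I'll plot ln(F/F0), with F0 as resting fluorescence, against her recorded voltages and fit a line. The peptide's ln(F/F0) divided by that gradient gives me the depolarisation.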